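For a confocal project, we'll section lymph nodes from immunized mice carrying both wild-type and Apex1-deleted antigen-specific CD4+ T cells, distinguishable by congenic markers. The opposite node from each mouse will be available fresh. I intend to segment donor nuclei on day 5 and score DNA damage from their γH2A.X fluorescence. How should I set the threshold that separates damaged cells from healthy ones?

Proliferating mouse CD4+ cells are bright for γH2A.X even when healthy. In lymph nodes, those lacking Apex1 are dimmer despite accumulating abasic sites, so a brightness threshold could flag the wrong population. Labs haven't all found the same direction, so check yours by comparing both genotypes within each section.

Use the fresh node to answer the damage question. Sort the two donor populations, measure abasic sites in their DNA with an aldehyde-reactive probe, and assess apoptosis by cleaved caspase-3. Present the microscopy as phosphorylation, and assign damage from the lesion counts.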